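Can a piece of gauze change an antibody measurement? Pass salmon skin mucus through it, and the recovered liquid reads low for the antibody IgM. A medical wipe spares IgM but loses another immune protein. Probably the fibres bind them. Any extensive surface offers weak contacts that can add up, and which molecules it catches depends on the pairing.

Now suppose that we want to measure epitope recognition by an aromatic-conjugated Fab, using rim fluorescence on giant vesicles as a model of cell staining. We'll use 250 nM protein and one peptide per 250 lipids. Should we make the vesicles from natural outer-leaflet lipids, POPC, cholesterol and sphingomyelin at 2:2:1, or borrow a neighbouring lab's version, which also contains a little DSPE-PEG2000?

Think of the membrane as gauze and the conjugate as the protein it catches. The fish biologist measures the liquid and reads low. We measure the surface, so we read high and call it recognition.

These conjugates really can bind bare vesicles lacking any epitope, and cholesterol makes it worse. Yet they barely stain antigen-negative cells, probably because cells wear a carbohydrate coat. Take the second recipe, whose PEG substitutes for that coat. Start at 3 mol%, titrate between 0 and 5 without peptide, and keep the lowest level at which the conjugate matches unmodified Fab. Then confirm that the epitope gives signal and its alanine mutant doesn't.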